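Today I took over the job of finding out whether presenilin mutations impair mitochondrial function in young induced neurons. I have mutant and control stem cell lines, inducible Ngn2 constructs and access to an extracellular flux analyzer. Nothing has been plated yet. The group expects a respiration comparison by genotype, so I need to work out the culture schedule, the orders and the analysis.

The feed matters most. I would normally reach for standard B-27, but its vitamin E, glutathione, catalase and superoxide dismutase probably relieve the very stress I want to detect. My primary condition will be B-27 minus antioxidants from day 5.

I'll start with five days of doxycycline. If I co-induce miR-9/9* and miR-124, a deficit could show by day 12, though I need a construct without Bcl-xL, whose protection might also obscure it. With Ngn2 alone, I may have to wait until day 20. I'll assay on both days and treat an early negative as unresolved.

On day 5, doxycycline stops and every line moves into Neurobasal Plus with 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. The ascorbate means I can't call this antioxidant-free. I'll change it every three days, and if controls suffer, I'll cut the withdrawal period equally for all lines.

Support for this approach is limited, and it hasn't held in every lab. I'll therefore pilot it beside complete B-27 wells to test antioxidant dependence and estimate my own effect size.

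The assay medium needs 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, as there is no need to lower glucose. After baseline, I'll inject 1 µM oligomycin, then FCCP titrated around 0.5 µM, then 0.5 µM rotenone and antimycin A. Basal respiration is the last baseline rate minus the final rate, and maximal is the FCCP rate minus the final rate. My endpoint, spare capacity, is maximal divided by basal.

Before believing a difference, I'll count nuclei and examine maturation markers to rule out selective death or lagging differentiation. I'll also score the fraction of CellROX-positive neurons as corroboration. Any deficit gets written up as vulnerability under reduced antioxidant support.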